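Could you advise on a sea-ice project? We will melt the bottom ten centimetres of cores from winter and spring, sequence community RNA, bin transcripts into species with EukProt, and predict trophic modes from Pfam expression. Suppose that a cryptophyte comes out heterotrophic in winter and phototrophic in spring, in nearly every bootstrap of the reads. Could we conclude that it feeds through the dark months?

All those bootstraps would pass through the same analysis. A test run inside one method measures the noise within it, and misses any error that the method contributes every time. Chemists meet this when a standard calculation of a molecule's magnetic response passes its internal diagnostic, yet classifies a ring differently from another method, for reasons still unknown.

Your constant is EukProt. A bin holds only transcripts resembling its reference, so missing genes probably read as silent ones. The bootstrap would then overstate your certainty, and you might describe a winter survival strategy that the alga doesn't have.

So you couldn't conclude that yet. Changing the binning database can create or erase a seasonal switch in coastal dinoflagellates, although your cryptophyte needs its own check. Rebin with PhyloDB at identical settings, and note any source transcriptomes that the databases share, since these weaken agreement. Within each bin, see whether photosynthesis transcripts fall in winter while digestion transcripts rise. If both databases and the pathways concur, report a predicted shift, and confirm it by measuring ingestion.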